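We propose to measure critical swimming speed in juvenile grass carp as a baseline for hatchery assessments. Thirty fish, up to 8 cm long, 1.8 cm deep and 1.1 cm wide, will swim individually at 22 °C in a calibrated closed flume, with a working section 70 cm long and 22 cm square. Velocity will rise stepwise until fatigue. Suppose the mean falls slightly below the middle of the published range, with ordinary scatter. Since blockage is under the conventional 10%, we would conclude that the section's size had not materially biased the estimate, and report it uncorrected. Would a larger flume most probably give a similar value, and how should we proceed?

The 10% convention only addresses water accelerating around the body, so I should check that and then consider how else the enclosure acts on the fish. Even treating the largest carp as a rectangle gives about 2 cm² in a section of 484 cm², or 0.4%. Any correction would disappear within the variation between individuals.

The walls also slow the water beside them and can interfere with the tail. A tail sweeping roughly 2 cm has ample clearance in 22 cm, though. A small fish could shelter in a corner, but a larger flume would offer corners too.

The end screens interest me more, because in containing the fish they also limit its gait. Near fatigue, carp alternate forward bursts with backward drifts, and a short section can prevent this, ending the trial early however small the blockage. Could that explain a slightly low mean? Here 70 cm is nearly nine body lengths, leaving 62 cm of free travel. A burst gaining 30 cm per second on the current for half a second uses only 15 cm. There is room for several such advances, so I expect little restriction.

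Nor does the result itself need explaining. About half of sound estimates should fall below the middle, and fish size, rearing, temperature and step duration all move the value. Ordinary scatter cannot exclude a consistent bias, but the dimensions give me no good reason to suspect one.

I am fairly confident that a larger flume would give a similar value under the same protocol. I would go ahead as planned and report the speeds uncorrected, giving the section's length relative to the fish alongside the blockage as justification.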